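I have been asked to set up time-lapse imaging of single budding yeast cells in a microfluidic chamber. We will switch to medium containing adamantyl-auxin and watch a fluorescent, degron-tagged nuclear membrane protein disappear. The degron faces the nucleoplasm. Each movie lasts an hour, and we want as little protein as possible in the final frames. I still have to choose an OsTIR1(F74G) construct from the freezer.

My most important step is to pick the construct with the moderate ADH1 promoter. I am tempted by TDH3 because the movies are short, but ADH1 already makes enough receptor. The surplus could thin out my protein before the first frame and still leave more in the last. That penalty is documented for few targets, so I will check background-subtracted brightness against tagged cells without receptor, before and after treatment. If too much persists, I will compare the weaker RNR1 promoter with ADH1 before considering more receptor.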